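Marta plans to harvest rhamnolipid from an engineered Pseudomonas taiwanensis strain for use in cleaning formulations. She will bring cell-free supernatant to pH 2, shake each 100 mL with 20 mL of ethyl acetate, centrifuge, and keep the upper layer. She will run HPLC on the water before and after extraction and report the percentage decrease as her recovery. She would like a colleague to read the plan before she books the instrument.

The plan needs a measurement of the solvent. With acidic minimal-medium supernatant from recombinant P. putida making mainly mono-rhamnolipid, this solvent ratio removes nearly all the product from the water, yet a third to three quarters never reaches the clear solvent. Marta should check for the same gap in her organism, since her calculation would count missing product as recovered.

She should save some starting supernatant and extract triplicate aliquots at pH 2 and pH 3. In P. putida, pH 3 gives less interphase, the material between the liquids, than pH 1, 6 or 8, although it still loses product. She should keep that layer and extract it with acetonitrile.

For the starting sample, water, clear solvent and interphase extract, she should multiply HPLC concentration by measured volume. Recovery is the mass in the clear solvent divided by the starting mass. These numbers can locate a loss but cannot explain it. If they do not add up, she should check volumes and calibration.

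If pH 2 recovers nearly everything, she should keep it. Otherwise, she should adopt whichever pH recovers more.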